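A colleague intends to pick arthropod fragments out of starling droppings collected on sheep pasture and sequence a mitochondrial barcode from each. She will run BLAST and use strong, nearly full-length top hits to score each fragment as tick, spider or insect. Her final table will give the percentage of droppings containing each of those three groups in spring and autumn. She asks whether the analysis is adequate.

BLAST can offer only the labels in its database, so even an exact hit may name a relative of the animal sequenced. The 16S of Ixodes acuminatus, for example, is indistinguishable from that of a mitogenome listed as I. ricinus, JN248424.2. Anyone reporting species should therefore confirm that the plausible candidates have references and that query and hit group with independently identified material over the amplified region.

Her table, however, has just three broad categories. Both of those Ixodes species count as ticks, and swapping them changes no entry. Likewise, a wolf spider with no reference of its own is still scored correctly when it strongly matches a related spider. Species-level trees and a second marker would buy detail she will not report.

She should trim the reads, apply consistent identity and coverage criteria, and leave weak matches unassigned. For each season, she can then count each group once per dropping and divide by the number of droppings examined. I recommend proceeding with top hits as planned.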